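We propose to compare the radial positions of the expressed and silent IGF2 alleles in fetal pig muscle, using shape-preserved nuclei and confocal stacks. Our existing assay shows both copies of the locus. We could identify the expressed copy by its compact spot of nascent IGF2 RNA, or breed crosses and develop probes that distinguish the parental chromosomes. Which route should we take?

Take the first. I paused over it because it identifies a source through its product, which fails if the product collects somewhere else. H19 does this in the very same tissue: most single spots lie far from both loci, probably because the RNA migrates. Such a spot reports only RNA position, and even the nearest allele need not have made it.

That failure requires a gap between spot and gene. Your transcript is IGF2, and in fetal pig muscle RNA–DNA FISH places its spots beside the locus. The coincidence that justifies an RNA tag is therefore established for your transcript and your tissue.

Special crosses would add expense without being needed for this question. Call the copy adjoining the RNA spot expressed, call the other silent, and measure both radial positions from their DNA signals as usual.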